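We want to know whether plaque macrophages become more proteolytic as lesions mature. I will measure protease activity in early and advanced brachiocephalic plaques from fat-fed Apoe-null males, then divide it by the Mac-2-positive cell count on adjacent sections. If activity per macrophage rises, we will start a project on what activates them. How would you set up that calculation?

Fix the denominator first. Mac-2 misses more CD68-positive cells as lesions progress, and most of them in advanced mouse plaques, so your ratio could climb without any cell becoming more active.

Stain the adjacent sections for both markers and nuclei, with matched IgG controls, and count whole plaques. Report each stage's CD68 count and the fraction also carrying Mac-2 separately. Express activity per CD68-positive cell, remembering that smooth muscle cells can acquire CD68 and that the ratio doesn't identify the protease's source. Postpone the activation project until you have those numbers.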